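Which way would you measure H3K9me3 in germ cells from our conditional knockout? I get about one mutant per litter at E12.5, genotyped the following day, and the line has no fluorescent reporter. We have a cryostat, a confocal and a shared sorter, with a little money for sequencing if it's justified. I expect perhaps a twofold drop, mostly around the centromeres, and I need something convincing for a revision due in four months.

I would use quantitative immunofluorescence on cryosections, which suits single embryos and should resolve a twofold pericentromeric drop.

Fix one gonad per embryo identically, for three hours in ice-cold 4% PFA, and hold in sucrose while genotyping and sexing. Make nuclear spreads from the other while fresh, to confirm any drop. Put mutant and same-sex littermate sections on one slide, post-fix in 4% PFA for 30 minutes at 37°C, and stain for H3K9me3 and OCT4. Routine fixation can leave even normal germ cells falsely blank around this age, so pilot on wild types.

Take unsaturated confocal stacks and measure blind, both in whole nuclei and DAPI-dense regions, normalising to neighbouring somatic cells. Aim for 50 germ cells per embryo and five embryos per genotype, treating embryos as replicates. Start matings now, since matching sex could take ten litters.

Add spike-in CUT&RUN on SSEA1-sorted cells only if reviewers want locus information, as cell numbers are low and satellite repeats are awkward to quantify.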